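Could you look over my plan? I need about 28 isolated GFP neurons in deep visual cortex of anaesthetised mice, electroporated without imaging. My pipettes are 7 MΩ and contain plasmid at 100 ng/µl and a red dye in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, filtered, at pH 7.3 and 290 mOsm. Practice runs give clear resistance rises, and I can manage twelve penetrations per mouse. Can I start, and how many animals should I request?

A hasty review would send you off to reformulate your pipette solution, which would fix nothing. Good contacts can conceal a complete failure to label when plasmid is delivered to mouse cortex in saline or ACSF. Your pipettes already contain potassium gluconate internal solution, so that concern does not apply. Go ahead with your mixture and the standard procedure.

1. Enter the brain at about 150 mbar, and reduce the pressure to 15 mbar at search depth. Use the dye to check for clogging.
2. Move forward at 2 µm per second. Stop when resistance has risen over consecutive steps to 8–10% above baseline.
3. Let off the pressure without applying suction. A further rise suggests good contact. If resistance drops sharply, clear the tip and resume searching.
4. Record for 1–2 minutes. If there are no spikes, inject single 2–5 ms pulses of 10–200 nA, and leave any contact that never fires.
5. Begin near −12 V, giving 0.5–2 ms pulses at 50 Hz for about one second.
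6. Log each position and depth, keep sites at least 200 µm apart, and perfuse 4–7 days later.

For the request, divide the cells needed by the product of penetrations per mouse, yield per penetration and usable fraction. Allow about one labelled neuron per six penetrations, and assume that 70% will be in the right layer and completely filled. That gives 28 ÷ (12 × 1/6 × 0.7) = 20 mice, plus pilot animals. Spike confirmation and tuning may improve the yield, but the evidence is too slight to budget on.

Process two or three brains first, match the cells to your log, and update both the yield and the usable fraction. If you find clusters, reduce the voltage. Otherwise, provided the contacts are producing labelled cells, continue as planned.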